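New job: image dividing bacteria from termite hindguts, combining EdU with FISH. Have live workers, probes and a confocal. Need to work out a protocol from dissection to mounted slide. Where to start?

Get EdU and FISH working separately, then combine them.

1. Feed workers paper moistened with EdU, trying 100 µM and 1 mM for 24 hours, with no-EdU controls.
2. Chill them, pull out the guts, and open the hindguts in 4% formaldehyde. Fix for two hours on ice.
3. Wash, dry onto coated slides, and dehydrate in 50, 80 and 96% ethanol.
4. Click for 30 minutes with far-red azide, since wood autofluoresces less there. Wash well.
5. Hybridize for three hours at 46°C with probe-appropriate formamide, including EUB338 and NON338 controls. Wash at 48°C.
6. Stain with DAPI and mount in antifade.

If feeding labels poorly, incubate freshly dissected guts anaerobically with 20 µM EdU for three hours. Use cryosections when position within the gut matters.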